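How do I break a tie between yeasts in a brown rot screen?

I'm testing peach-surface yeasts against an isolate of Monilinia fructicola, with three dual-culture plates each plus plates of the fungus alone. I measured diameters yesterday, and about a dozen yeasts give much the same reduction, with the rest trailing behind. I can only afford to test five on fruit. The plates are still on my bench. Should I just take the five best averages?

Similar diameters can come from quite different events. One yeast uses up nearby nutrients, another stalls the fungus temporarily, and a third lets it spread and then kills it. Your averages can't separate these, so keep those plates, including the trailing ones.

Use one cork borer to lift Monilinia from the same spot on each plate, staying off the yeast, and set the plugs on new agar. Do the fungus-only plates too. Once those have grown out well, work out 100 × treated regrowth/control regrowth, not counting the plug. Around 100 means full recovery, and zero on all three replicates suggests a kill. Be suspicious if yeast appears, as it could still be holding live fungus back.

Before committing, rerun with another Monilinia strain, which may survive what killed the first. Add a non-antagonistic yeast to see how much shrinkage comes from simply having a neighbor.

I'd start with yeasts that nearly or fully eliminate regrowth of one strain and outperform that neighbor against the other. There's no validated weighting of the two scores. Check identity and safety, and include a strong reversible inhibitor so your peaches can show which kind works better.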